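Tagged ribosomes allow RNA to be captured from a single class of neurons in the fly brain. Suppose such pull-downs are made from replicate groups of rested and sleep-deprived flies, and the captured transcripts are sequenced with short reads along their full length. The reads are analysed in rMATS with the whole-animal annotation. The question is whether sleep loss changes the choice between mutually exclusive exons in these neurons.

Start with what is counted. Between flanking exons U and D, a mutually exclusive event has paths U–P–D and U–Q–D. rMATS takes this template from the annotation, adds up the reads assigned to each path, and tests their length-adjusted proportion.

Now let the neurons contain U–P–D and a transcript that starts in Q and continues to D. Although U–Q–D is absent, its total is

n(U–Q) + n(Q–D) = 0 + n(Q–D).

If sleep loss induces the shorter transcript, that total rises reproducibly. More replicates would only strengthen the significance, so no strict cutoff guarantees safety. Such sharing plausibly explains false calls, but has not been tested directly.

A whole-animal annotation offers many additional templates, and can considerably expand the significant list with genuine events as well as impostors. Each must therefore be judged by its structure.

A positive sum does not imply positive terms. Hence, unless long reads establish both complete paths, combine rested and deprived samples and require split reads at each of U–P, P–D, U–Q and Q–D. Combining preserves condition-specific paths. Vary the minimum count, record the share of calls failing, and test important survivors by RT-PCR.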